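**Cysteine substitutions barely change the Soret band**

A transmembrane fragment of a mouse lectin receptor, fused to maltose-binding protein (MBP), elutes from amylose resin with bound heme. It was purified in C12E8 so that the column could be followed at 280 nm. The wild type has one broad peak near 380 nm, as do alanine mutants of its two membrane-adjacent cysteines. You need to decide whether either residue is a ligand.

**Possible cause:** Even a mild detergent can displace a thiolate without releasing heme. Your wild type may already have lost the coordination that the mutations were meant to disrupt. UV transparency says nothing about whether C12E8 preserves the site.

**Remedy:** Return to the membranes and extract one portion with 1% fresh Triton X-100 for an hour at 4°C. Clear it at 40,000 × g for 30 minutes and purify in 0.1% Triton, eluting with 10 mM maltose. Process another portion in C12E8 alongside it. Blank each with its own elution buffer, and use a detergent-compatible protein assay.

Look for peaks near 370 and 450 nm, which suggest two thiolates. If only one detergent preserves them, remake the wild type and mutants in that detergent, compare shapes, and report both outcomes.

**Further checks:** Free hemin also absorbs near 380 nm, so verify coelution by gel filtration and thiolate ligation by electron paramagnetic resonance. Support for preferring Triton is slim, so let your comparison decide. Neither preparation proves what happens in the membrane.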